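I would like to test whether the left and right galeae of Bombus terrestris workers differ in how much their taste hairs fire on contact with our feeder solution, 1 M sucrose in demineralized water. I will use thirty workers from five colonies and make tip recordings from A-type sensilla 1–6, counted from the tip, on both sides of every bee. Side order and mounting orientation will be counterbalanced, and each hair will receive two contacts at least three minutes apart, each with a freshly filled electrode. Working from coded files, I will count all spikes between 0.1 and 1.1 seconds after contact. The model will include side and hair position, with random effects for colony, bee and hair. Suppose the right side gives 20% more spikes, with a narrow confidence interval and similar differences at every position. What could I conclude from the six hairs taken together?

A consistent excess on the right would be hard to blame on your procedure. Counterbalancing spreads deterioration and mounting effects across both sides, fresh electrodes limit concentration by evaporation, and coded files protect the counting. Any adaptation remaining after three minutes should affect both sides alike. Sucrose in demineralized water conducts poorly, which may make recordings noisier, but it has no reason to favour the right. Counting all spikes may combine several neurons, and that suits a question about how much the hairs fire.

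How many separate pieces of evidence do six hairs provide, though? They sit on one galea and share its development, hydration and any strain from mounting. If one galea is slightly compressed, all six may respond less together. Agreement across positions shows that no single position drives the result, but it is also what a disturbance of the whole galea would produce.

Your model does not yet allow for that. The bee effect moves both sides up or down together, while the hair effect lets each hair vary separately. Neither lets the difference between sides vary from bee to bee. The model could therefore treat thirty paired galeae much like 180 independent pairs of hairs. If the six differences within a bee had a correlation of just 0.3, the proper interval would be about 1.6 times as wide as one assuming independence. The estimate would stay near 20%, but an interval of 15 to 25% would become roughly 12 to 28%. A less decisive result could lose its support altogether.

Keep the recording plan, add a random side effect within bee, and plot the thirty paired differences by colony. I would expect a tightly estimated 20% to survive, unless a few bees or one colony supply most of it. If it does, you can conclude that these six distal A-type hairs fire more on the right, on average, during the first second or so of contact with 1 M sucrose. Other hairs, other concentrations and feeding preferences would remain untested.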